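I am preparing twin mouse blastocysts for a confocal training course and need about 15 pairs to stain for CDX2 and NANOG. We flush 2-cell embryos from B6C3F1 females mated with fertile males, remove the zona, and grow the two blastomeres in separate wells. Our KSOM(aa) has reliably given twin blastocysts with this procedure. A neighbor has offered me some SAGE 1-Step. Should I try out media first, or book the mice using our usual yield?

Keep your KSOM(aa) and book the mice using your usual yield. A medium comparison is needed before splitting parthenotes, whose separated blastomeres can largely fail in KSOM(aa) even when related controls thrive. Your embryos come from matings, and KSOM(aa) is adequate for growing fertilized halves into blastocysts. Your records also describe the very material you will use. Divide 15 by your customary fraction of starting embryos that end up as two stained blastocysts, round up, and add a few spares for the trainees.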